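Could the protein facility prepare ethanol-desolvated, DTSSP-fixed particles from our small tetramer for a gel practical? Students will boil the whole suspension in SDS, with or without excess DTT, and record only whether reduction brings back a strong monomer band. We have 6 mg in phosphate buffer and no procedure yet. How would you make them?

Reply: One choice is whether fixation overlaps with assembly. A linker acting on clusters as they gather can probably trap passing contacts, and DTSSP present during desolvation can give larger particles as its dose rises. Anyone needing the smallest ones should desolvate first, collect, and crosslink in buffer.

Your students, however, never measure size. Any extra bridge contains the same cleavable disulfide as the rest, so full reduction releases monomer from large and small particles alike.

We'll therefore use the convenient single-pot method. We'll add fresh DTSSP to protein at 3 mg/mL, stir in four volumes of ethanol, let it react, quench with Tris, and resuspend the pellet in buffer. Any enlargement can stay.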